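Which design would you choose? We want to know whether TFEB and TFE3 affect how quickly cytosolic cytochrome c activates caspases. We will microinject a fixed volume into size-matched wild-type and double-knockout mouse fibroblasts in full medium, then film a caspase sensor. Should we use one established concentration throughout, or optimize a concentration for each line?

Whenever a mutant is given a cargo, I ask whether the mutation could hinder its arrival, since that loss would be misread as a weaker response. These knockouts can take up less even when fed, accumulating less dextran and no detectable cholesterol from liposomes, and so may appear falsely protected. Labs report differing results, so check uptake and match loads whenever you deliver through the medium.

That problem requires the cells to do the importing, however. Your needle puts the protein directly into the cytosol, and equal amounts in equally sized cells give equal exposure. Use the one established concentration for both lines, with the usual buffer-injected controls, and compare activation times directly.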